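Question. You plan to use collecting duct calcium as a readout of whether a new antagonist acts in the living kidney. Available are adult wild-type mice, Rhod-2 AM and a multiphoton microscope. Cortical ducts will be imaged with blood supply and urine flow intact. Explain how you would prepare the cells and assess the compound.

Model answer. The readout depends on an external probe entering cells within undisrupted material. Whatever such a probe fails to reach seems inactive. Similarly, a reagent aimed at a transporter's inward-facing side understates its own effect until detergent lets enough through the cell membrane.

Here the probe is the dye, and the likely barrier is intervening tissue. Subcapsular injection loads proximal tubules but leaves ducts virtually unstained, even with sulfinpyrazone, probably because access is limited. Flat traces could then be mistaken for successful blockade.

I would deliver the dye by micropuncture into distal tubules or their surrounding interstitium, piloting about 10 µM at several sites. After 30 minutes, I would require duct cytoplasm clearly brighter than uninjected regions, with flow preserved. Loaded cells can show spontaneous peaks of about threefold, so an isolated peak or lull cannot be attributed to the compound. I would record equal periods before and after dosing, then compare changes in peak frequency and mean fluorescence with vehicle, treating each mouse as one replicate.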